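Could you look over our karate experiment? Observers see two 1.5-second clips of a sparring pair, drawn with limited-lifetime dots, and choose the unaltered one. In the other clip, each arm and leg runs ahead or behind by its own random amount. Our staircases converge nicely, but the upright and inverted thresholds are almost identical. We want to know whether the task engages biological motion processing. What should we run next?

The inversion cost in this task depends on disrupted timing within limbs. Your foils preserve that timing and probably still look human, so equal thresholds are expected even from observers who perceive biological motion.

1. Show three randomly selected limbs per fighter, without the head, in both alternatives. Sample foil and target segments independently.
2. Generate three offsets per scrambled fighter, uniformly within ±kS/2, with S your clip duration and k the scrambling strength.
3. Make the essential change by giving each limb all three offsets, one per joint, randomly permuted for every limb. Plot each joint where it was at t plus its offset.
4. Retain whole-limb shifts as a control, assigning one of those offsets to each limb. This equates total perturbation. Keep your present duration for both, since whole-limb judgments need longer viewing.
5. Estimate k at 75 percent correct separately for each scheme and orientation.

Expect inversion to roughly double the new threshold and barely move the control. The evidence base is small, so confirm that pattern in your own observers.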